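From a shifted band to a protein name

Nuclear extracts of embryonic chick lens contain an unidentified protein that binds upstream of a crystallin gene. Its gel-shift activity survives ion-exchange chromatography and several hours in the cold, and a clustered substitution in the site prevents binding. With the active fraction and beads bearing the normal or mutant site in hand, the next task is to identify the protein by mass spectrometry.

Swap the supernatants before collecting anything for analysis. After incubating half the fraction with each bead type, move the mutant-bead supernatant onto fresh normal beads and the normal-bead supernatant onto fresh mutant beads. Incubate again, wash identically, and compare these eluates.

A single binding can leave the factor obscured by sticky proteins and present in the control too. Here, the first binding preclears both samples and strips the factor from the control. Experience with this design is slight, so confirm by gel shift that only normal beads deplete the activity.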